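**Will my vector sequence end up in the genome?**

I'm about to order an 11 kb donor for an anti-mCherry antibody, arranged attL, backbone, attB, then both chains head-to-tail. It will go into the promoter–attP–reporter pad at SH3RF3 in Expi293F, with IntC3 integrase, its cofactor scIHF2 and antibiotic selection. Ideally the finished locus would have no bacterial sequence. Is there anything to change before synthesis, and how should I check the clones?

Expect the backbone to go in. This combination of cells, proteins and donor yields targeted clones dominated by whole-plasmid insertion at attL, reading promoter–attP–backbone–attB–antibody genes–attL–reporter. If you assume the backbone loops out first and look just for attB junctions, you'll miss them. Deleting attL gets you attB insertion, but the backbone still comes along.

After selection, run two PCRs on the bulk culture: pad promoter to backbone for the attL route, and pad promoter to the first antibody gene for the attB route. Use parental cells as a negative and an attB-only integrant as the attB positive. Confirm bands by length and sequence, since the second can bridge retained backbone. Then check several clones for both junctions, internal order, copy number and backbone. Only about a third of resistant, correctly fluorescing colonies will be on target.

If backbone remains, Cre or Flp excision is the first thing to try, though it is unproven in this setting. Flank the backbone with same-orientation loxP or FRT sites before ordering, and bank only clones in which you confirm that it is gone.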